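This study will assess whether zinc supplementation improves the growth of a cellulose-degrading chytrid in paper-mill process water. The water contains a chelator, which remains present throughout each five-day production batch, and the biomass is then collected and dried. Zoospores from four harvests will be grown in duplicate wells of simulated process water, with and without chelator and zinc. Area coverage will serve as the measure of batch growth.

Most analysts would first compare day 5 coverage, and we will do so. That comparison can miss protection when survival is the question, because arrested and dead spores look alike until given several days in plain medium. These batches never leave the chelator, however, so only growth during exposure matters and no recovery phase is needed. We will estimate combined-treatment coverage minus chelator-only coverage using a beta mixed model with zinc, chelator, their interaction and a random harvest effect. A reliably positive difference will support supplementation.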